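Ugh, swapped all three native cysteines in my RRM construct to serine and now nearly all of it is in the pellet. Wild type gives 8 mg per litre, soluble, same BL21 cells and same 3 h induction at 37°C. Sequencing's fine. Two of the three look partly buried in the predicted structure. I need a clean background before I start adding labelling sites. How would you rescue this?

I'd change the two partly buried positions to alanine, keep serine at the exposed one, and express cold. Serine is considerably more polar than cysteine, so two in the core have probably destabilised the fold.

1. Try cold induction with your current clone while the primers ship. Grow to an OD600 of 0.6, cool to 18°C, and induce with 0.1 to 0.2 mM IPTG overnight. If that rescues it, you may have usable protein, though it still needs a stability check.

2. Make all four alanine and valine combinations at the buried positions. Alanine is the safer default, especially in helices, while valine often packs better in beta strands. Check a homologue alignment too, and favour any replacement that occurs naturally.

3. Screen 5 to 10 ml cultures beside wild type at both 18°C and 37°C, comparing total and soluble fractions. Solubility at 37°C is a handy way to spot the sturdiest variant. If none behaves, restore each buried cysteine separately to find which matters.

4. Purify the best two and check size exclusion, melting temperature and RNA binding. I'd want a wild-type elution profile, melting within about 5°C and affinity within two- to threefold, since the new cysteine and its label may cost further stability.

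You may not need to remove all three, because a clean background only requires that the remaining cysteines don't react. Make the variant with just the exposed cysteine replaced in parallel, put it through your intended labelling reaction, and check intact mass. If it stays unmodified, use it. Partly buried thiols can react slowly, so match the time, temperature and reagent excess, and remove DTT first. Ellman's assay on your existing wild type, folded and denatured, gives a same-day preview of how many are accessible.

If an essential cysteine also labels, try a cleavable MBP fusion of your best cysteine-free variant. Judge it after cleavage, since MBP can keep misfolded protein soluble. I'd leave refolding the pellet until last.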